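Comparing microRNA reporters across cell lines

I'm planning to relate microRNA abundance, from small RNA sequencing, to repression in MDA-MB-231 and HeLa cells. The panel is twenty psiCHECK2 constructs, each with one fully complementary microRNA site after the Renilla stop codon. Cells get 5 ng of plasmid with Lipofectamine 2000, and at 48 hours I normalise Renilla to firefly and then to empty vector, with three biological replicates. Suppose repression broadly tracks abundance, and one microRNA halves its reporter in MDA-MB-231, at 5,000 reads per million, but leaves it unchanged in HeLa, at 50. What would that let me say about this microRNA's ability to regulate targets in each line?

The HeLa negative depends on how sensitive your reporter is, so consider whether an artificial site could miss activity that natural sites would register. A fully complementary site allows AGO2 to cleave the transcript and move on, which generally makes it more responsive than a single seed match. For it to hide meaningful activity, it would have to be unusually inaccessible, or the microRNA loaded almost entirely into non-slicing Argonautes. The same construct responds in MDA-MB-231, HeLa has functional AGO2, and 5 ng of plasmid is a modest load that is unlikely to swamp an effective microRNA pool.

The two lines also differ in ways your normalisation might not cancel. Firefly on the same plasmid corrects for delivery, and empty vector corrects for line-specific promoter activity, but neither corrects for something else binding the insert in just one line. That would need to produce a twofold effect in exactly the line where the intended microRNA is abundant, which is an unlikely coincidence when the panel broadly tracks abundance. Likewise, reads per million measure a share of the pool rather than copies per cell. Ligation bias should largely cancel for the same sequence, and total microRNA content might differ severalfold, but that would not erase a hundredfold gap. As a rough guide, a pool of 100,000 microRNAs per cell would give 500 copies versus five.

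You could therefore say that this microRNA is functionally active in MDA-MB-231, repressing a sensitive reporter about twofold, and has no detectable activity in HeLa, where it is probably too scarce to regulate targets appreciably under these conditions. The positive result shows a capacity to repress, and individual natural seed targets will probably respond by less than twofold. Claims about particular endogenous genes would need an inhibitor experiment on those genes.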